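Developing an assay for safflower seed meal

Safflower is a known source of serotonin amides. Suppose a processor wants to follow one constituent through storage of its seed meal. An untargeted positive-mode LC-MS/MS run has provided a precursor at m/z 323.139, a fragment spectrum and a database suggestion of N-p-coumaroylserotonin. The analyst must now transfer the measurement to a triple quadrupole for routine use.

Choose the product ion from the meal's own spectrum. Several amides share the formula C19H18N2O3, and settings developed on the wrong one may detect nothing. Locate the acyl fragment, then obtain the neutral amine mass by subtraction.

| Acyl ion | Amine mass | Reading |
|---|---|---|
| 131.049 | 192.090 | Cinnamoyl, extra oxygen on the amine |
| 147.044 | 176.095 | Coumaroyl, serotonin |
| 163.039 | 160.100 | Caffeoyl, tryptamine |

Genuine coumaroylserotonin is likely in safflower, but plausibility does not identify a peak. In beer from Fusarium-infected malt, a feature can rise with serotonin, broadly resemble coumaroylserotonin in its spectrum and still belong in the first row. How widely that isomer occurs is unknown, so each new material needs checking.

Add authentic coumaroylserotonin to a portion of extract. Coelution and matching fragments support using it as the calibrant with 323.1 → 147.04. A second peak with a different acyl ion excludes that identity. In that event, optimize the observed fragment on the extract, verify that its transition coelutes with the original feature, and report relative responses under a putative name.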